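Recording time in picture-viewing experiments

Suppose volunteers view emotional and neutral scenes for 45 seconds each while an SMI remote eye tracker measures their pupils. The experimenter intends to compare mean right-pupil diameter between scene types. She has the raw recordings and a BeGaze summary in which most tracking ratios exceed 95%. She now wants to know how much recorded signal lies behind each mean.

SMI's tracking ratio does not count blink-labeled samples as lost, and its blinks apparently have no maximum duration. Long dropouts can thus leave a nearly perfect score despite a third of one eye's data being missing. Instead of trusting the score, count raw right-eye samples with positive diameters and no blink label. Divide by the sampling rate for seconds measured, then by 45 for coverage. Start by excluding trials with blinks over 5,000 ms, and check the rest for low coverage. The typical discrepancy is unknown, so plot coverage against the ratio.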